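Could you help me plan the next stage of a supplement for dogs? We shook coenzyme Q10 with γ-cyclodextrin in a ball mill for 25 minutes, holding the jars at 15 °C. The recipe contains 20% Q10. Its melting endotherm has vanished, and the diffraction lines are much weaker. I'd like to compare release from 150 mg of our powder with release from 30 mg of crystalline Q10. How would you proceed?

First establish whether that 150 mg still holds 30 mg of Q10. It melts near 50 °C, and your thermostat cannot prevent brief heating where the balls strike. Your observations would fit either a complex or a partly degraded powder. Lipoic acid can lose over a third during such processing, but that does not predict what Q10 will do.

Extract three fresh portions, protected from light, and quantify intact Q10 with an HPLC method that separates it from breakdown products. Treat an unmilled blend identically as your extraction control. Divide the Q10 found by the sample mass, then compare this loading with 0.20, allowing for moisture.

Should it fall short, extend the extraction and analyze washings from the jars and balls, since waxy material sticks. A large unexplained deficit is a reason to try gentler milling, freeze-drying or spray-drying, choosing by recovery.

For the comparison, weigh 30 mg divided by the measured loading. Keep 150 mg if the assay supports it. Finally, confirm that released and residual Q10 together match the dose.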